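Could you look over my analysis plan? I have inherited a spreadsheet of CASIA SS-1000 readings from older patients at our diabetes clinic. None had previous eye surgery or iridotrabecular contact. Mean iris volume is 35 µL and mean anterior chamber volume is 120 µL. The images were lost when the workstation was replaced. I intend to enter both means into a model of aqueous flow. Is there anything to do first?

Raise the iris value before you model anything. The automatic outlines behind such readings usually miss the root, which pigment obscures, and often the pupil margin, which merges with the lens. This happens in good scans too, and taking a mean preserves the loss. Retracing would be best, but without images, proceed as follows.

1. Add about 3-3.5 µL to the iris, giving 38-38.5 µL.
2. Take about 1% off the chamber, giving roughly 119 µL. This is unlikely to matter much.
3. Run the model with iris additions from 0 to 8 µL, meaning volumes of 35-43 µL, because eyes vary. If your conclusion changes within that range, these readings cannot settle it.
4. Describe both inputs as adjusted estimates.

These offsets rest on limited evidence from one software version, although your instrument and patients are a good match. If your version is different or unknown, scan some similar patients using the same software, correct their outlines by hand, and use the mean paired difference instead.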